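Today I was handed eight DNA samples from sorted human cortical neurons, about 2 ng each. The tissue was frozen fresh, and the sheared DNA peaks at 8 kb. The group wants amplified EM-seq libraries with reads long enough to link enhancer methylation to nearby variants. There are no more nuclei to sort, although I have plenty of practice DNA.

With so little DNA, I need to keep as many strands as possible intact from adapter to adapter, since PCR cannot bring back broken ones. That makes me wary of the usual 85 °C denaturation in 20% formamide, where heat damage probably costs long templates.

Two-thirds formamide should give me more library. At roughly 0.6 °C per percentage point, it lowers the melting temperature by about another 28 °C, so I can comfortably drop to 80 °C.

I will recover the protected DNA in 6.6 µL, add 13.4 µL formamide, give it 10 minutes at 80 °C and ice it immediately. I need no cleanup before APOBEC, which works in the 13.4% left in a 100 µL reaction. Purification, KOD One amplification and removal of short products will follow deamination.

The complexity gain is less certain than the yield gain, so I will rehearse both conditions with equal cycles and compare duplicates at matched depth. Neurons have real non-CpG methylation, so I will judge conversion from an unmethylated spike-in.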